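Dear student,

A soil scientist would naturally assume that rinsing salt from separated minerals removes only salt. It also removes organic carbon, probably as particles disperse and organic matter dissolves, and some soils lose more than others. A step regarded as housekeeping can thus decide both what is measured and how samples compare.

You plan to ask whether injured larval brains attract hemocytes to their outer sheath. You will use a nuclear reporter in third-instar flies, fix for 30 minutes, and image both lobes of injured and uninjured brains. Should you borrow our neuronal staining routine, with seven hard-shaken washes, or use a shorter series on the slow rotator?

Your brains correspond to the minerals, and their surface hemocytes to the carbon that leaves unnoticed. I suspect that hard shaking would strip both groups and persuade you that injury attracts nothing.

The soil scientist's answer is to omit rinsing, but please don't copy it. She needs all the carbon, while you need to distinguish recruited cells from those that merely settled there. Imaginal discs mounted unwashed can carry a large and unpredictable load of loose hemocytes. About three or four gentle ten-minute washes can clear enough to show recruitment, probably because responding cells spread and hold on. When controls lose more, you are seeing the signal.

Take the rotator, then. Labs have had mixed results even with discs, so check it on brains by mounting both groups after each of zero to five washes, alongside a condition known to recruit. You want controls that are uniformly low while that condition keeps its cells. If you find such a point, use it unchanged on new animals, and report your counts as wash-resistant hemocytes.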